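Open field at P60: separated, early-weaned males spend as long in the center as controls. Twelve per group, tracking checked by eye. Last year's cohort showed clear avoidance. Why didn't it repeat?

My best bet is that the effect is modest and the study too small to catch it reliably. Center time is noisy, and twelve per group gives only about a 50% chance of detecting even a 0.8 standard deviation difference, less if they come from a few litters. Last year's result may also have overestimated it.

Start by plotting both cohorts by litter, with center time and distance traveled, and see which group moved. Then consider these in order:

1. It is sampling and litter variation. Suspect this if one or two litters drove last year's result, or the confidence intervals for the two effects overlap widely. Analyze the cohorts together, with litter as a random effect, and test the cohort by treatment interaction.
2. The test conditions changed. If controls now avoid the center too, look for brighter light, noise, a new handler or recent cage changes. If both groups explore freely, the arena may be too dim or familiar. Match last year's settings, or use an even 100 lux or so for ten minutes after an hour's acclimation.
3. The early treatment was milder. If controls match last year's but separated mice improved, compare P21 weights, separation temperature, weaning age and food. A smaller weight deficit would suggest that last year's effect partly reflected hunger or cold.
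4. The controls were more stressed. Shipping pregnant dams, extra handling or fighting could lower their center time. Breed in house and rear both groups concurrently.

Before breeding more, rescore the first five minutes of both years' videos with the same center zone, since habituation can hide an early difference. Then run these mice on the elevated plus maze and light-dark box, a few days apart. Repeating the open field would mostly measure habituation.

If those are negative too, report the cohort as a null. For the next attempt, use at least ten to twelve litters per group, two males from each, with one primary measure chosen beforehand.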